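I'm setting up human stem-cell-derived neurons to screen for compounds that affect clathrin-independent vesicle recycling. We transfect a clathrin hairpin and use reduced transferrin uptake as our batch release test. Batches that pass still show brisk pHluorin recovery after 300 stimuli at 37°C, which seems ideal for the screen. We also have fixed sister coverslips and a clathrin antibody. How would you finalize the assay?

First establish how much clathrin those batches retain, or you may end up screening ordinary clathrin-dependent recycling. In mouse neurons, a quarter of the normal amount can keep retrieval going although transferrin uptake is largely lost. At around an eighth, retrieval collapses, even with warmth and long trains. Your release test could pass cells at either level.

1. Stain the sister coverslips. Subtract background and express transfected somatic intensity as a fraction of neighboring untransfected intensity.
2. Extend the knockdown to 90% loss or more, testing daily once you approach 70%.
3. At every point, measure uptake and the initial pHluorin decay slope, after scaling baseline to zero and peak to one.
4. Plot both against residual clathrin, and base batch release on measured protein.
5. If retrieval fails, confirm rescue with hairpin-resistant clathrin, quenching by external acid, and unchanged levels of other endocytic proteins.

If retrieval persists, describe it as tolerating that measured depletion. Evidence across labs is mixed, and the mouse thresholds may not transfer, so check them in your human line before screening.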